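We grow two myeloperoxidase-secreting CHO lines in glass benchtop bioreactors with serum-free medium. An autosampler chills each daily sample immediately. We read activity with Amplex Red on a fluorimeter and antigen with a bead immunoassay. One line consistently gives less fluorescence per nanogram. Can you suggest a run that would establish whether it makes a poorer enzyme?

Protect the enzyme inside the vessels, because chilling comes too late. Cells and illuminated medium generate hydrogen peroxide, permanently disabling a line-dependent share of myeloperoxidase that still registers as antigen.

Cover the glass and supply fresh catalase-containing medium daily. Try 0.5 µM initially, then titrate to a shared dose beyond which neither line's ratio improves. Supplement samples with 50 nM catalase on collection. Immunocapture the enzyme and wash before adding Amplex Red, since catalase would compete for the reaction's peroxide. Run unsupplemented cultures alongside. A gap that closes with protection came from peroxide exposure.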